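To measure how much force-sensitive channels contribute to clotting, researchers block them with the peptide GsMTx-4. It also inhibits a platelet ATP receptor that promotes clot growth, so the channels' contribution can be overstated.

To detect charge transport, biochemists remove a vesicle's voltage with valinomycin and look for faster enzyme turnover. Valinomycin can also slow a nitric oxide reductase directly, concealing the acceleration. Each measurement bundles two actions under one name.

**Exercise**

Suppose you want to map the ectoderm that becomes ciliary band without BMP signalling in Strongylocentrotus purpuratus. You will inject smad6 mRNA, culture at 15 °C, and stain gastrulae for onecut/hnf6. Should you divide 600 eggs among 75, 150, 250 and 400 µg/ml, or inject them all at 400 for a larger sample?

**Solution**

This map also rests on an inhibitor, and will absorb any second action affecting the same tissue. Nodal, which represses band identity ventrally, corresponds to the ATP receptor: blocking it would inflate BMP's apparent territory.

Divide the eggs. In Paracentrotus lividus, Smad6 expands onecut/hnf6 only dorsally below about 180 µg/ml. Above about 220, it also suppresses Nodal targets, probably through related Smads, and staining covers the ectoderm. Suspect a similar transition in your species, at a dose you must find. Stain every group for dorsal msx and, soon after its onset, the Nodal target chordin. Draw the map from a dose that eliminates the first and spares the second.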